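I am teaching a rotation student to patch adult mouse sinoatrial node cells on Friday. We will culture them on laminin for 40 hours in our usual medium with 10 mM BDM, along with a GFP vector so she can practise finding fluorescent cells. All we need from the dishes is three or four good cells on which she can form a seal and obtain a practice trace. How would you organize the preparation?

Keep your BDM medium and let her choose the best cells she can find.

The supplement becomes a concern when a result depends on the whole culture keeping its shape. Over 40 hours, BDM generally allows the same shortening and rounding seen without an uncoupler, and the few fresh-looking cells misrepresent the rest. For that purpose you would use 20 µM (S)-nitro-blebbistatin to retain length and spindle fraction, or about 6.5 µM blebbistatin if a small loss of spindles were acceptable. You need only three or four practice cells and are concluding nothing about the population, so those few should serve.

Plate with BDM and 10% serum, incubate for four hours at 37°C, and then replace the medium with serum-free medium containing BDM and the vector. On Friday, wash out the BDM before recording. Have her pick elongated, fluorescent cells and patch them in the normal way.

How well the cells fare differs from lab to lab, so look over the dishes that morning to confirm that she has enough candidates.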